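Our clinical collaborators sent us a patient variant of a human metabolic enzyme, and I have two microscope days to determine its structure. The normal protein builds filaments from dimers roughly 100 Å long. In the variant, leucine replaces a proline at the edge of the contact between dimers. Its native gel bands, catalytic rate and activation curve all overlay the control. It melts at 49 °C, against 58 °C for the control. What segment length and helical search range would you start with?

I would postpone both settings and begin with ordinary single-particle picking. Your grids could show almost nothing but isolated dimers.

Start with the structure. Check whether the proline holds the backbone in position for contact with the next dimer, or shifts when the filament forms. Either role makes it an interface residue, however peripheral it looks.

Next, consider stability. Your ΔTm, variant minus control, is 49 − 58 = −9 °C. Repeat the melts side by side, with a known nonpolymerizing version if you have one. If warming relieves autoinhibition in your enzyme, also find the preheating temperature that half-activates each protein. Lower values can simply reflect a weakened domain, so they are only warnings. Together with the location, however, they deserve more weight than your matching assays. Catalysis and activation vouch for filaments only if they require polymerization, and oligomers that hold together in a gel need not appear as filaments in vitreous ice.

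Then build the initial processing around the dimer. Set the blob picker to cover its width and its 100 Å length, and use a box of 150–200 Å. Add another pick at up to about 200 Å, with a proportionally larger box, for joined pairs. Keep helical symmetry switched off. Starting with a tracer would risk discarding the main population and describing the patient's protein from a few exceptions.

Use the first day for screening. View the micrographs themselves and the reference-free averages, alongside control protein vitrified in identical buffer at equal concentration. Bring in tracing if the variant shows filaments. If only the control does, try several concentrations or mass photometry to help establish whether association is also weak in solution.

Finally, mix a small aliquot with activator and check for precipitation before freezing it. Screen that sample afresh, because a ligand can change the balance of species.

Few such variants have been imaged, and some retain filaments. I cannot predict your proportions, and the grids will not establish what happens in the patient's cells.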